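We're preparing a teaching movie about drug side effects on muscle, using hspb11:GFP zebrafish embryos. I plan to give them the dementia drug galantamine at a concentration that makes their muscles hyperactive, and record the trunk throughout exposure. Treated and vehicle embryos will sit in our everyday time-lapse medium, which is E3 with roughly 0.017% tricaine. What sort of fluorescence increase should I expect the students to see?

Expect little or none with that medium. Your tricaine is essentially the routine 643 μM dose, and when it is present throughout exposure, it blocks induction of this reporter by chemicals that make muscle hyperactive. The movie would wrongly suggest that the drug causes no stress response. Having tricaine in the vehicle group doesn't help, because you would simply compare two uninduced groups.

Tricaine probably acts by stopping the muscle activity that drives the reporter. You don't need to settle that to fix the experiment, which means exposing the embryos unanesthetized and building the movie from still pictures.

1. Divide stage-matched siblings between galantamine and vehicle, both in E3 without tricaine. Prepare separate dishes of 20–30 embryos for each time point.

2. Leave them unanesthetized for the whole exposure. Spread the time points widely, since GFP takes hours to accumulate.

3. Include a positive control by heating unanesthetized siblings at 37 °C for one hour at 48 hours post-fertilization. They should be clearly brighter than unheated siblings four to five hours later. Tricaine during that hour would erase this response too.

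4. At each time point, take one treated dish and one vehicle dish, add buffered tricaine just before imaging, and photograph both with identical settings. Use fresh dishes for the next point, so that earlier anesthesia cannot affect later frames.

5. Subtract image background and calculate mean treated fluorescence minus mean vehicle fluorescence at each time.

If the heat control responds and the drug groups don't, revisit the drug concentration and exposure time. If the heat control also stays dim, check the heating, the line and the microscope.

Assemble representative pairs in time order, tell the students that each frame shows different siblings, and keep tricaine for the few minutes of photography.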